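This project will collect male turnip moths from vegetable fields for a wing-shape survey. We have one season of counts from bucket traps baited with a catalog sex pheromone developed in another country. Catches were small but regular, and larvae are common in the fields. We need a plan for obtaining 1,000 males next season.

First, we will analyze what local females emit and build matching blends, testing versions with and without the best-known component. Simply adding traps would preserve any geographic mismatch in the catalog lure. Such mismatches can be costly: eastern spruce beetle catches can rise severalfold with a locally matched blend lacking the classic ingredient, frontalin. That gain may not transfer to moths, so we will compare candidates with the catalog lure in ten randomized blocks, fitting Poisson count ~ lure + (1 | block) and checking overdispersion. Trap numbers will equal 1,000 divided by the winner's mean catch.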